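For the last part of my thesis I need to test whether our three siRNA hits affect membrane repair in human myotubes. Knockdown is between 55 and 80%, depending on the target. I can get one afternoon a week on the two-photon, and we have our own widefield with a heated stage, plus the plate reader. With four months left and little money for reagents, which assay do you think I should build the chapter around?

I'd build it around glass bead wounding, read on your widefield, and use the two-photon to confirm the strongest hit. Beads are cheap, injure hundreds of cells at once, and let you work any day.

Roll a fixed weight of roughly 0.5 mm beads over the myotubes in warm buffer containing 2 mM calcium and 2 mg/mL of 10 kDa FITC-dextran. Allow five to ten minutes at 37°C for repair, wash, add propidium iodide at about 2 µg/mL, and image live. Dextran marks wounded cells, and red nuclei mark those that failed to reseal. Score red myotubes as a fraction of all myotubes with either label, since leaky cells can lose their dextran. Include unwounded wells for background death and calcium-free wells as your repair failure control.

Spend three weeks finding a number of tilts that separates those controls without stripping the myotubes. Then run all three targets alongside control siRNA in at least four independent differentiations, scoring 100 or more wounded myotubes per condition blind. Check knockdown and myotube width each time, and count cells before and after injury, because detachment can hide a defect. A negative result at 55% knockdown will be inconclusive.

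Meanwhile, use your afternoons to establish laser injury with FM1-43, then collect 15 to 20 myotubes per condition in three differentiations. This can catch slowed resealing that the endpoint misses, and it becomes your main assay if beads keep lifting the cells. Partial knockdown can leave many short traces ambiguous, so map each myotube on a gridded dish and revisit it on your widefield an hour after wounding. Score the fraction missing, since unrepaired myotubes can die and detach. This may not hold in every culture, so check that clear dye failures predict loss, unwounded neighbors stay attached, and remaining cells exclude propidium iodide. I'd use the plate reader only for supporting LDH release measurements, which can't separate greater damage from poorer repair.

Spend any spare money on a second siRNA for your best hit, and keep the last month for writing.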